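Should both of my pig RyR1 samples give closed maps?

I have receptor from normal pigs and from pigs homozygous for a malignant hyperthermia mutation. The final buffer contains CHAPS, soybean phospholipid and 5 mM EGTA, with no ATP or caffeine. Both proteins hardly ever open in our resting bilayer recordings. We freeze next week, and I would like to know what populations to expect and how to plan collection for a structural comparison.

Wild type will probably be closed, but the mutant could be mostly open. CHAPS with lipid can itself favor opening, and weakened closed-state contacts may let that bias tip the population. Resting recordings miss this because both channels sit near zero activity.

1. Test sensitivity first, since this is your best predictor. Record both proteins with 2 mM ATP at 40 nM free calcium. If the mutant opens much more, prepare for an open majority.

2. Treat everything in the preparation as a potential influence on gating. Added lipid does not ensure native behavior, and closed wild type does not prove neutrality. Nanodiscs can introduce preferred orientation, and the fluorinated detergents used to fix that affect gating too.

3. Keep detergent, buffer, grid support and processing identical between genotypes.

4. Classify a small dataset, then calculate micrographs as N/(p × f). Here N is the required particle count, p is usable particles per micrograph, and f is the fraction in the rarest state you want. A state holding a fifth of the particles needs five times the images. Add extra for the mutant, which may resolve poorly or never yield a usable closed class.

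5. If you need both states, try calcium-free calmodulin in both samples. It can produce mixed populations, and it need not shift the mutant in the same direction as wild type.

6. Call states from the inner helices and gate radius, since an open pore can sit beneath an intermediate-looking cytosolic shell. Compare matching states across genotypes, paying particular attention to the closed pair.

7. Check that open fractions rank the samples as the stimulated recordings do. The values need not agree, and the fractions are not open probabilities in muscle.

This expectation rests on very few mutants, not all of which open, and detergent has not been isolated as the cause. Your matched pilot will show whether it applies.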